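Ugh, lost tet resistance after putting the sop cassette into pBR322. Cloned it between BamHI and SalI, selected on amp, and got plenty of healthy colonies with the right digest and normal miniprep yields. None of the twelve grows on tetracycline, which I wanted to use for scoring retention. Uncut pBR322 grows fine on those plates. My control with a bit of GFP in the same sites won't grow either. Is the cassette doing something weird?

No, the cloning itself knocked out the resistance. BamHI and SalI both cut inside pBR322's tetracycline resistance gene, so you replaced about 275 bp of it with your insert. That is why the GFP control is sensitive too, and your clones are behaving just as they should.

You can use them as they are and score retention on ampicillin. Passage without antibiotic, plate for single colonies on plain LB, then patch about 100 onto fresh plates with 100 µg/ml ampicillin or carbenicillin, followed by plain LB to confirm transfer. Keep patches light and well spaced, because beta-lactamase from resistant neighbours can rescue plasmid-free cells. Your GFP construct is a better comparator than intact pBR322, since tet expression has its own fitness cost.

If you need tetracycline, move both inserts into the PstI or ScaI site in the ampicillin gene, checking that your enzyme doesn't cut them, and select on 10 to 15 µg/ml tetracycline. That sacrifices ampicillin resistance instead.

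Before the full experiment, check that the GFP control is measurably lost over 50 to 100 generations. At around 20 copies per cell, pBR322 can be stable enough to hide any benefit from sop. If so, use a pcnB host to lower the copy number, or move the cassette into a mini-F lacking its own partition locus.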